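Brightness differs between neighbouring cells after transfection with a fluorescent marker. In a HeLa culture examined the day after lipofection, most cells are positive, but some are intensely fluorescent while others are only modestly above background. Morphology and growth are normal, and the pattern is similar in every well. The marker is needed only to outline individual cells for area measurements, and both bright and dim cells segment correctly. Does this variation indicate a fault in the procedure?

No, this is normal for transient lipofection. Each cell takes up a different amount of plasmid, and only a small, variable fraction reaches the nucleus, largely when the nuclear envelope breaks down at mitosis. Neighbouring cells therefore differ in both copy number and how long they have been expressing, and brightness can easily span a hundredfold range.

With most cells positive, normal growth and the same pattern in every well, the transfection is working well. Since both bright and dim cells segment correctly, you can go ahead with the area measurements.

When you image, choose an exposure that keeps the dim edges visible without heavily saturating the brightest cells, because glare can enlarge their outlines. Then keep the acquisition settings and segmentation method the same across conditions.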